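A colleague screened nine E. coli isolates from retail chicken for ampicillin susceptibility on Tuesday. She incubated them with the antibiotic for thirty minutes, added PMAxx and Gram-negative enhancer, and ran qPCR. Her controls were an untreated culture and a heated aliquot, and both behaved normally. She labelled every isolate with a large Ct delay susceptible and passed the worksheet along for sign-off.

No known resistant control received both ampicillin and enhancer. Together they can admit dye into resistant cells and mimic killing, while untreated and heated controls still pass. Her susceptible calls should read "indeterminate."

Evidence for this effect is limited, so she should compare no dye, dye alone and dye plus enhancer on resistant and susceptible strains, with and without ampicillin. She should retest using whichever condition suppresses only the exposed susceptible strain, probably dye alone, and confirm by broth microdilution. Each drug needs this check, because tetracycline can require the enhancer.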